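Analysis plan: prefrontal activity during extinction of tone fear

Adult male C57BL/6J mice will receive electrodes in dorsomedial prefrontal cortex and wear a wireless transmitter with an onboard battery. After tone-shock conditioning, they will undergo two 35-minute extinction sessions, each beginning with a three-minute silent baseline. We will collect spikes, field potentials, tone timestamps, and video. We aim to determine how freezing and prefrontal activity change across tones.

A freezing curve taken straight from video could show failed extinction when the mice were merely resting. Even adult males may prop a transmitter on the floor or wall, nose down or head tilted, making rest indistinguishable from freezing. Hand scoring shares that ambiguity, and deleting the bouts removes real freezing. We will therefore establish scorability before committing the cohort. These are reasoned precautions, since the evidence is qualitative and establishes neither a safe weight nor a benefit of habituation.

1. We will weigh everything on the head, including battery, connector, and cement, and select the lightest, lowest, best-centered arrangement.

2. We will film habituated, unconditioned mice for 35 minutes with and without the transmitter, comparing locomotion, immobility, and propping time. A side camera will reveal contact hidden from overhead.

3. Device-induced propping, or added immobility exceeding day-to-day variation, will trigger a repeat pilot with lighter hardware or a counterbalanced tether and commutator.

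4. Only when posture is normal will we calibrate a motion threshold. After conditioning, immobility must be low at baseline and rise with the tone. We will tabulate ambiguous time and test our conclusions with it counted as freezing and as rest.

5. If ambiguity remains common, we will report no freezing from recorded mice. A separate cohort without devices will supply it under the same protocol. Recordings will be aligned to tones and compared with baseline, sacrificing bout-level alignment.

6. As a supplement, we will examine activity during strong 4 Hz oscillation. We will apply a zero-phase 2–6 Hz filter to the field potential and mark times when its Hilbert amplitude envelope exceeds the median plus one median absolute deviation, both taken from the baseline before the first tone. We will require a distinct spectral peak and a rise in the ratio of 2–6 Hz to 1–100 Hz power during conditioned tones. These episodes will be reported as a neural state. The threshold is unvalidated for detecting freezing, and using it to claim prefrontal encoding of freezing would be circular.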